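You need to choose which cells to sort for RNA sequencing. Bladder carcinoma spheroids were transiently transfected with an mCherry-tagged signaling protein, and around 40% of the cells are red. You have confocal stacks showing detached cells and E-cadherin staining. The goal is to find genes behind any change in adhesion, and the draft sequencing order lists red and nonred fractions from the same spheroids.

Establish which cells respond before placing the order. Nonred cells live among the expressers and may be the ones losing adhesion. If so, a gene induced in them would appear in the draft design as a gene your protein represses.

1. Prepare separate mCherry-only spheroids of similar size and transfection efficiency. This is the essential addition.
2. In both conditions, divide detached cells by cells counted for the whole population, the red cells and the nonred cells.
3. Subtract each control fraction from its test counterpart, within each independent transfection. Read the overall change first, then see which group carries it.
4. Compare junctional E-cadherin in the same way, at matching positions and imaging settings.
5. Sort both fractions from both conditions. Analyze test red against control red and test nonred against control nonred, keeping an unsorted sample of each for the overall effect.

Evidence for such neighbor responses is largely qualitative, and nonred cells may have lost the plasmid. Before attributing genes to neighbor signaling, check the response in labeled, never-transfected cells mixed with each kind of transfectant.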